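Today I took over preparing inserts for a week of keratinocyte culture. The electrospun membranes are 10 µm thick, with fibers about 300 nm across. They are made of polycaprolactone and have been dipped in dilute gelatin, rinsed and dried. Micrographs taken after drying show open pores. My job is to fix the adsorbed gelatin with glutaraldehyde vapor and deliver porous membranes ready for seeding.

I'll secure the membranes in ordinary frames and crosslink them directly, as planned. At this thickness, keeping them flat and untorn is my main concern.

I did consider the humidity in the chamber. When the fibers themselves are gelatin, they can absorb water, thicken and merge before crosslinking stabilizes them. That is when I would spin onto a thick polyvinylpyrrolidone mat, which appears to take up moisture and can be washed away after mounting. These fibers, however, are polycaprolactone, which neither dissolves nor appreciably swells in water. The gelatin is only a rinsed surface coating, and the pores have already come through a full soaking. A sacrificial layer would have nothing to protect.

The framed membranes can therefore go into a closed chamber in the fume hood for our normal exposure. Afterward I'll mount them, quench leftover aldehyde with glycine, wash thoroughly and equilibrate in medium. I'll inspect for tears and take the routine micrograph of a spare piece, then hand the inserts over for seeding.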